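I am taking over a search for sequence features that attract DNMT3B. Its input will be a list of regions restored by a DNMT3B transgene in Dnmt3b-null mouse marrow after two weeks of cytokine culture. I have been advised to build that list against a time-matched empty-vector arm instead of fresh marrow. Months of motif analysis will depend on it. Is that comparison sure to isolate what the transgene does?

It works, provided the transgene does not change which cells the culture favors. With empty vector alone, these cells finish more methylated at their hypomethylated regions than fresh mutant marrow, so a fresh baseline would contaminate my list with background gains. The matched arm accounts for those gains whether they come from remethylation or from enrichment of already methylated cells. I will define regions from fresh mutant versus wild-type marrow, culture both arms identically and sort them together. Only regions where DNMT3B exceeds empty vector will enter my motif search.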